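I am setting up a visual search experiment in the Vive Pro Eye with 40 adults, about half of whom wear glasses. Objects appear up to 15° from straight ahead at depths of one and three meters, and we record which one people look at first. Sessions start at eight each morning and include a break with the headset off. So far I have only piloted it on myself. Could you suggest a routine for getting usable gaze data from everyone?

The most important part is how the headset goes on over glasses. Frames tend to push the rubber light-blocking flaps at the bottom against the headset lenses, covering the infrared illuminators. The wearer may still see perfectly, so it is easy to blame a failed calibration on the prescription and dismiss someone you could have tracked.

1. Warm up the headset to reduce fog, particularly for the first session and on cold days. There is no established duration, so check that both the glasses and the headset lenses stay clear when worn.
2. Fold the flaps down, away from the lenses, as you ease the headset over the glasses. Make sure the frames have not pushed them back. Repeat this after the break.
3. Calibrate with the glasses on.
4. If that fails, remove the headset, check for folded flaps and fog, refit, and retry before excluding anyone.
5. If it still fails, try the participant's own contact lenses, which generally track about as well as uncorrected eyes.
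6. Validate with head-fixed targets covering your 15° range at both depths. Drop each target's first half second and analyze the next second. Compute the angle between the gaze and eye-to-target vectors. Its mean is accuracy, and its standard deviation is precision.
7. Count identical consecutive samples, which can conceal lost tracking, and inspect each eye separately, because combined gaze can hide a bad one. Refit if the errors would confuse neighboring objects.

Expect errors of roughly a degree, growing toward the edges. Even well-fitted glasses worsen accuracy and precision, so include glasses wearers in your pilot before sizing the gaze regions.

These fitting precautions generally allow calibration, but they rest on informal observation, and reflections, distortion, or frames may still defeat tracking. Log each retry to see how much they help in your lab.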